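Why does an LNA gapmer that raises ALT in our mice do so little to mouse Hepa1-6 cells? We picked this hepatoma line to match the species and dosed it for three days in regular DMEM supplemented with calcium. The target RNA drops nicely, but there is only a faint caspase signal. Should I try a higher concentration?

Replace the glucose with galactose first. Dose for two to five days in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Hepatoma cells fed glucose can ride out mitochondrial damage on glycolysis, however well the oligo enters. Galactose makes them depend on respiration, so death and caspase activation can become far more obvious. Normalize to undosed cells in that same medium. Gapmer evidence is limited and may not extend to Hepa1-6, so check that untreated cells and cells given a tolerated oligo stay healthy.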